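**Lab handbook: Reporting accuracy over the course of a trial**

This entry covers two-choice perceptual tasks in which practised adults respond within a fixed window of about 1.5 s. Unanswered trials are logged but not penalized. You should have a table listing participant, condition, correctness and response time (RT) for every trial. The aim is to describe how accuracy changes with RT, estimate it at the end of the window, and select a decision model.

A quick analysis that treats the window as a passive cutoff can overstate final accuracy by some 20 percentage points. Participants appear to require less and less evidence as time passes. Expect very few omissions and a gradual descent to roughly chance, including in easy conditions.

1. **Count omissions by participant and condition.** Do this before filtering, because their rarity helps distinguish the explanations.
2. **Fit individual trials.** Use logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where p is the probability of a correct answer. Keep b1 ≥ 0 to absorb premature guesses. Grid-search the breakpoint a for the lowest squared error.
3. **Evaluate every fit at the deadline.** Report the group confidence interval. The slowest bin contains earlier responses and therefore flatters the endpoint.
4. **Test the extrapolation.** It assumes gradual change, so confirm that the RT tail is smooth. Run the same regression on simulated fixed-bound data to see whether it falsely reaches chance.
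5. **Require three signs together.** These are a steep decline, a near-chance endpoint and rare omissions. Drift variability also lowers late accuracy, but it approaches chance only by producing too many omissions.
6. **Fit two models, both with drift variability.** One has fixed bounds. The other adds the same rising urgency signal to both accumulators, which amounts to collapsing bounds. Estimate its offset and shape, since people need not follow an optimal last-moment surge.
7. **Compare predicted omissions and late accuracy alongside BIC.** Late trials are too scarce to affect the likelihood much.

The supporting evidence concerns practised adults judging motion with 1.4–1.5 s limits, and results elsewhere are mixed. Use steps 4 and 5 to check each new dataset. Do not presume a chance endpoint if the deadline is unfamiliar, under a second, far beyond natural RTs or often missed.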